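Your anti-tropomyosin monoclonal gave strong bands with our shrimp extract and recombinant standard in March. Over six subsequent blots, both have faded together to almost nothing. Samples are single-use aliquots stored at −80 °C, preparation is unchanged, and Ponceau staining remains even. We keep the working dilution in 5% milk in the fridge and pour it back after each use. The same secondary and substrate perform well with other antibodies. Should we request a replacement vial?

Probably not yet. The likeliest cause is the reused working dilution, since antibody is depleted with each blot and deteriorates as the milk spoils. Make a fresh dilution from the original vial and compare it with the old one on duplicate strips of recombinant standard.

- If the fresh dilution restores the signal, discard the old mix and dilute freshly each time. If you need to reuse it, try BSA in TBST with 0.02% sodium azide for two or three uses, washing well because azide inhibits HRP.
- If both are faint, the stock may have deteriorated. Request a replacement then, including the lot number, storage history, and images from March and this comparison.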